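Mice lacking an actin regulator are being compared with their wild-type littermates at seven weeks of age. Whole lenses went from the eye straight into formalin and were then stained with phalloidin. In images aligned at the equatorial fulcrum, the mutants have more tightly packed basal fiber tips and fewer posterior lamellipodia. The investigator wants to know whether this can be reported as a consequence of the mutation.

A tip's imaged shape reflects its shape in the animal plus any change before fixation. During culture, FGF2 contributes to that change: roughly 1 ng/mL keeps tips near normal, whereas 5–25 ng/mL causes crowding and protrusion loss resembling this phenotype.

These lenses were fixed immediately, so the culture contribution is zero. The mutant mean minus the wild-type mean therefore estimates the difference in living animals. Measure tip spacing and lamellipodia blind to genotype at matched distances from the fulcrum, average within each mouse, and report the genotype effect with its confidence interval as usual.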